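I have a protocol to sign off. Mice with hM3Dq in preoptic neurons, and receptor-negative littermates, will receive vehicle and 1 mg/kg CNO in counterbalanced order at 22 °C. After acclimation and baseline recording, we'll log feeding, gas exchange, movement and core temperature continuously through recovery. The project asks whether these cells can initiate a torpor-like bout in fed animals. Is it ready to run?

I notice that we have one generous dose and several metabolic readouts. Heavy stimulation can damp an animal's whole physiology, which misleads when the resulting changes are attributed to a narrower function. In brainstem feeding experiments, 1 mg/kg probably pushes mice towards torpor, making their reduced eating and reliance on fat look like dedicated control of appetite and fuel.

Our question, though, is about the global state itself. Cooling and reduced expenditure are the outcomes we're seeking, and we'll record both from onset to recovery. Strong activation is a reasonable test of whether the cells can produce them, and reduced feeding would simply be part of the bout. Vehicle and littermates account for the injection and the drug. I'll approve the protocol as written.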